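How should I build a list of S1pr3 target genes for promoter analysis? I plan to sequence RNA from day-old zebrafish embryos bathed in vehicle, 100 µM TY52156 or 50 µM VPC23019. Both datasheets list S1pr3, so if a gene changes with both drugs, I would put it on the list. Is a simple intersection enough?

That intersection could reflect S1pr1 instead. In zebrafish overexpression rescue of S1pr1, S1pr2, S1pr3a and S1pr5a at your doses, TY52156 counters only S1pr1, while VPC23019 appears to counter all four. Those profiles may not carry over to transcription, and TY52156's action on S1pr3b is unestablished.

Measure several responsive transcripts after vehicle and three doses spanning 1–100 µM, in controls and verified s1pr1, s1pr3a and s1pr3b knockouts. Look for a knockout that the drug mimics and cannot alter further. Until you have one, call your genes drug-responsive and postpone the S1pr3 promoter analysis.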